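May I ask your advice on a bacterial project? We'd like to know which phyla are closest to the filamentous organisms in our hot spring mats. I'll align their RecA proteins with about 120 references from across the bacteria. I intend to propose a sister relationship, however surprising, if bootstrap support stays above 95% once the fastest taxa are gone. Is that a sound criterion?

Make agreement from other genes your criterion. Unexpected groups of slow sequences can keep strong support after fast taxa are gone. This is known from eukaryotic RPB1, and is worth guarding against in a RecA tree this deep.

Build the tree as planned. Then test each surprising partnership with proteins in which the partners evolve at ordinary rates, and scan those alignments for derived indels they share. Propose the relationship if that evidence agrees, even if their RecA is slow. Without it, report that RecA leaves the placement unresolved.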